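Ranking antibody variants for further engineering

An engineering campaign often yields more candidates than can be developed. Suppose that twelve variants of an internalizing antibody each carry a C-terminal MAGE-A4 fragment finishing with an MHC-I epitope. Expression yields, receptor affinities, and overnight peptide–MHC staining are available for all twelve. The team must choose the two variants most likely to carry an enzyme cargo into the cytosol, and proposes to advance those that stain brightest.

Rebuild the reporter before ranking. An epitope with a free C-terminal anchor can occupy surface MHC-I without entering the cell, so brightness may say little about escape. Retain about 15 native upstream residues and append 13–16 native downstream residues. The extension prevents outside loading, but needs at least seven residues to be processed. Because these figures come from a single system, test several lengths near 4 µM. Choose the brightest that stains after 18 hours at 37 °C but not after 3 hours at 4 °C. Then rank all variants with that reporter against an escape-deficient baseline.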